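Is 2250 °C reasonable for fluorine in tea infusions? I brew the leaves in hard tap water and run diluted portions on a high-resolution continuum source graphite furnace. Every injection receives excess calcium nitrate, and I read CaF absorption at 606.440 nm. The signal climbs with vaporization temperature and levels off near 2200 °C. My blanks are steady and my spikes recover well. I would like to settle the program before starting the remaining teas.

A furnace molecular absorption signal counts only the fluorine that ends up in the molecule being monitored, so the right temperature depends on which molecule that is.

Calcium and high heat are a troublesome pair when the target is GaF. That molecule forms efficiently by about 1300 °C. Going to 1600 °C can cost roughly a fifth of the recovery, probably because calcium atomizes and captures fluorine as CaF. Phosphate background near the GaF line also grows.

You, however, are adding calcium and reading CaF at 606.440 nm. The reaction that would compete in a gallium assay produces your signal, and it needs enough heat to put calcium into the gas phase. Dropping to 1300 °C would throw away your sensitivity.

Go ahead with 2250 °C, which sits just inside the plateau you found. Run standards and infusions with the same calcium dose, keep your routine blanks and spikes, and measure the brewing water too if you want to know how much fluorine came from the leaves.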